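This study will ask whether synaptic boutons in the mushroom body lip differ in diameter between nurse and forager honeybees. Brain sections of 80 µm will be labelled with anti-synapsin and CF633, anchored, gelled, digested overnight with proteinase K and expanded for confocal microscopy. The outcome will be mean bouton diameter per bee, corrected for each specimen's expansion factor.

Diameters will be measured in gels that receive both antibodies a second time, because dye loss and volumetric dilution can obscure edges after a single staining. Digestion can leave usable binding sites. Following protease washout, we will repeat anti-synapsin (1:50) and then secondary (1:250), each for two days at 4 °C with washes afterwards, before expanding. Both groups will be treated identically. As the benefit is documented only qualitatively, we will first confirm it against once-stained and never-primary gels, using matched settings and depths.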